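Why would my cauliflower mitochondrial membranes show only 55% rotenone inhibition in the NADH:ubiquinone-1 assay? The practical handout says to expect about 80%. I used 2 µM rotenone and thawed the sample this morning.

Most likely you are seeing the alternative NADH dehydrogenases of plant mitochondria, which reduce ubiquinone-1 but ignore rotenone. Their share varies between cauliflowers, so 55% is plausible.

Repeat with about 100 µM deamino-NADH, which complex I uses well and these enzymes use poorly. If inhibition rises, that's your explanation. If you have none, try 1 mM EGTA to suppress the calcium-dependent external enzyme.

If inhibition stays low, subtract a no-membrane blank and try about 50 µM ubiquinone-1, since excess favours rotenone-insensitive reduction. Your 2 µM rotenone should suffice, but make a fresh dilution and preincubate for two minutes.

One thaw is usually fine, though hours of standing can cost complex I activity, so keep a new aliquot on ice. Report the rotenone-sensitive rate alongside the percentage.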